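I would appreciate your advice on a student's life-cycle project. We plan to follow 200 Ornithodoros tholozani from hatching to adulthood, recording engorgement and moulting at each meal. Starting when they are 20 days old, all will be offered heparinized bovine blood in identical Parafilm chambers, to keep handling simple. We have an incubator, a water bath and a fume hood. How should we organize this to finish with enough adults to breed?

The detail that catches my eye is the identical chambers, because at 20 days your ticks will still be larvae. In practice that stage is found to feed poorly through film, and your student could be left with little to follow. The larvae will engorge and moult if placed directly in blood overnight. I consider that your best bet, although its superiority is unproven.

1. Set the incubator to 25°C and 80% relative humidity, without light. Day 20 is fine, as it lies within the usual window of 14–32 days.
2. Check that the blood is seven days old or less and has a negative Borrelia PCR.
3. Immerse the larvae in fives, using 100 µL per 1.5 mL conical tube. Give them the whole night in the bath at 35°C and write down the start and finish times.
4. Pipette away the blood, rinse with three changes of phosphate-buffered saline, and let the larvae dry on tissue.
5. Incubate the engorged ones separately, under lids with two holes backed from inside with breathable tape. Give any that remain flat another chance seven days later.
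6. Express engorgement, deaths and moults as fractions of all larvae exposed. Average mortality should stay below one in ten, but only moults give you nymphs. A few pilot tubes will help you judge whether 200 is enough.
7. Prepare the chambers for nymphs and adults. Treat the tick side of the Parafilm with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, evaporating the solvent completely in the hood first. Use the same dog throughout as a precaution.
8. Feed five ticks of one stage per chamber, over 1.5 mL of blood at 37°C for an hour. Perforate the film with a 23-gauge needle for the first nymphal stage.

Allow the student roughly 8–18 months for a full cycle, and rewrite the protocol so that the first meal is by immersion.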